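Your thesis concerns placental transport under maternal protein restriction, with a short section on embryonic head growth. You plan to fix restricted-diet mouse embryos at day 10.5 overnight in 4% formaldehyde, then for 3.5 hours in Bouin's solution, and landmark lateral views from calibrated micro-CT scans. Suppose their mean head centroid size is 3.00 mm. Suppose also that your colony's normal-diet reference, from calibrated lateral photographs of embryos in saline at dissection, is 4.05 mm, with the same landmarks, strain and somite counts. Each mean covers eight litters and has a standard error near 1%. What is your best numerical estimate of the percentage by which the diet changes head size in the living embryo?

Dividing 3.00 by 4.05 makes the restricted heads about 26% smaller, a gap far beyond the standard errors. Attributing it to diet, however, assumes that a fixed, scanned head is the same size as it was in saline. Every restricted embryo is processed and no reference embryo is, so diet and preparation are completely confounded, however many litters are measured.

The physical case for substantial shrinkage is strong. A day 10.5 head consists largely of watery mesenchyme and thin neuroepithelium around fluid-filled vesicles, with no skeleton to hold its dimensions. Overnight formaldehyde followed by acidic, protein-coagulating Bouin's can contract the tissue and deflate those cavities. Centroid size scales with length, so it inherits that contraction directly. For such delicate material I would allow a linear loss of roughly 15 to 35%, centred near a quarter, although that is a judgement and not a calibration of your protocol. Laboratories report mixed results on the extent of this shrinkage.

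The other explanations are weaker. Both instruments are calibrated, and using the same landmarks in lateral view avoids comparing three-dimensional with two-dimensional size. Small orientation errors could hardly produce this gap. Matching somite counts removes most developmental delay, which also makes a large dietary effect less credible: a 26% linear deficit implies about 60% less head volume at the same stage, before fetal nutrient demand has peaked.

Shrinkage of a quarter would take a normal 4.05 mm head to 3.04 mm, essentially your result. Across my shrinkage range, the restricted heads would originally have measured about 3.5 to 4.6 mm, which straddles the reference.

My best estimate is about 0% change in the living embryo, uncertain by roughly 15 percentage points either way. Fixation shrinkage probably explains most or all of the apparent 26% deficit, although a modest dietary effect remains possible. Before reporting an effect, put somite-matched normal-diet embryos through the identical fixation and scanning procedure and use them as the reference.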